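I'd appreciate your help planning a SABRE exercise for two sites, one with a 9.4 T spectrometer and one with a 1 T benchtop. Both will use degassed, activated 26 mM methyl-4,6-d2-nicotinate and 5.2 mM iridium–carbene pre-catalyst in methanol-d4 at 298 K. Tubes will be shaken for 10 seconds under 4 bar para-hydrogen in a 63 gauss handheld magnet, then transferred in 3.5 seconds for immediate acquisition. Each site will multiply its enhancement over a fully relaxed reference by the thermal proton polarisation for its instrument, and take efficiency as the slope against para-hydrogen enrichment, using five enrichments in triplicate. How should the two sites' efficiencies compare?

The two efficiencies should be about the same, within the scatter of manual shaking and transfer. The raw enhancement factors should be roughly 9.4 times larger on the benchtop.

SABRE builds polarisation while the tube is being shaken in the 63 gauss magnet. Both sites use the same field for this step, along with the same substrate, catalyst, temperature, pressure and shaking time, so they should create the same polarisation at each enrichment. The spectrometer only reads it out.

The thermal reference does depend on the spectrometer. At 298 K, proton polarisation is about 3.2 × 10⁻⁵ at 9.4 T and 3.4 × 10⁻⁶ at 1 T. A sample polarised to 3%, for example, would show enhancements of about 930 and 8,800 respectively. Multiplying by thermal polarisation removes this difference, and taking the slope against enrichment accounts for the quality of the gas.

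The tubes do pass through different stray fields on the way in, so relaxation losses could differ. For that to separate the results substantially, the polarisation would need to decay within a few seconds. Deuteration at positions 4 and 6 gives the remaining ring protons long relaxation times, roughly ten seconds or more even with catalyst present. The matched 3.5-second transfer should therefore cause a modest loss that is largely shared.

Expect both plots to be linear, extrapolating to zero hyperpolarisation at 25% para-hydrogen, with similar slopes.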